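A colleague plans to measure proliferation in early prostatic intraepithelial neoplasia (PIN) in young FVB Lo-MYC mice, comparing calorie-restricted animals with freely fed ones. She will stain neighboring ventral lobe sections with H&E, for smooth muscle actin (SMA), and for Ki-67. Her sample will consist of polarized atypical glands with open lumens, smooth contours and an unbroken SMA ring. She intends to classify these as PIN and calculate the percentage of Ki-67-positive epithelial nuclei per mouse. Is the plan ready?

Yes, her classification is sound. The difficult lesions in Lo-MYC prostate are cribriform glands with little remaining SMA. They often show no visible invasion and usually retain some basal cells, so treating the missing sheath as proof of carcinoma risks an overcount. Scoring those glands calls for evidence of stromal extension, plus keratin 5 or p63 before any cancer is called unequivocal.

Her sampling rule admits none of them. Every gland she measures will have preserved polarity, an open lumen, a smooth outline and continuous muscle. Architecture and SMA agree on PIN, and a basal stain would have no doubtful border to resolve.

She should code the slides to hide diet, check SMA staining in nearby benign glands, and match each eligible gland to its Ki-67 section. For each animal, she can then divide positive epithelial nuclei by all epithelial nuclei counted and multiply by 100. The comparison will describe proliferation in this form of PIN, with the mouse as the unit. I recommend proceeding with the three stains she has chosen.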